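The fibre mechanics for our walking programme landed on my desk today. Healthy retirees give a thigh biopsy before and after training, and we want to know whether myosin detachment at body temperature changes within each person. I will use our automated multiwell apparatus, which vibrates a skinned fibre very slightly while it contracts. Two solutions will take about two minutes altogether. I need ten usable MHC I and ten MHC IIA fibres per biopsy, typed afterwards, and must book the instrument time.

The booking depends mostly on what I assume about fast fibres. Their reputation suggests that most will fail at 37°C, which would inflate the workload for every biopsy. Yet the damage probably owes much to attachment and large length changes. With fixed ends, a cool first contraction and minute vibrations, I can expect to keep around 95% of either type for up to three minutes. Our design fits within that.

Finding slow fibres therefore sets the workload. If they make up 35%, I need 10/(0.95 × 0.35), rounded up to 31 fibres per biopsy. Allowing 12% exclusions makes it 33. I will dissect spares for mounting breakages and revise the share as gels come back.

My routine will be identical at both visits.

1. I will apply dye-marked glutaraldehyde at both ends, leaving 1–2 mm between them, and attach fresh T-clips over the fixed tissue.
2. I will supply 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol in the wells.
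3. I will set sarcomeres to 2.65 µm, activate fully at 15°C, relax, and readjust the length.
4. I will bring the relaxed fibre to 37°C over 1–2 minutes, zero the force, and move through low-EGTA pre-activating solution.
5. I will record both plateaus in random order, then repeat that order without relaxation, sweeping 3–200 Hz at 0.05% of length for about 40 seconds each.
6. I will fit the complex modulus as Y(ω) = A(iω/α)^k − Biω/(2πb + iω) + Ciω/(2πc + iω), with angular frequency ω and α = 1/s. A and k describe structural viscoelasticity, B and C are cross-bridge magnitudes, 2πb is the force-production rate, and 2πc is my detachment rate.
7. I will discard fibres that fit badly or lose over 10% of their tension across a sweep.

These expectations rest on one experienced laboratory, so I will check tension loss by type, solution and visit on our apparatus. If rejections run well past 12%, I will examine fixation and well transfers before touching the thermostat.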